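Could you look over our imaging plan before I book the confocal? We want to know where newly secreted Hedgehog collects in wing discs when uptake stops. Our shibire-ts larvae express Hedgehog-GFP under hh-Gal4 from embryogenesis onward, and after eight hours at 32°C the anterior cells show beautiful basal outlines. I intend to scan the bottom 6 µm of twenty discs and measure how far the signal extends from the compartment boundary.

Please change the cross before you book. Your discs had a gradient before you warmed them, so those outlines may reflect relocated old protein or days of accumulated dose. When Hedgehog is induced together with the block, expect discrete puncta, biased apically with some basolateral, and no basal membrane buildup. Your scan would miss much of that population.

1. Add Gal80ts, and express wild-type Dynamin and a fluorescent marker in the producing cells. Rear at 18°C, then shift to 32°C for 8 or 24 hours, starting production and the block together. This is the essential step.
2. Keep your present larvae as the constitutive comparison, and add uninduced and unblocked controls. Fix promptly, since minutes at room temperature may partly restore uptake. Stain with phalloidin and for Patched.
3. Scan the full depth, including the lumen, about every 0.5 µm. Pick figure planes from XZ projections. They will probably be apical and subapical, so watch for expression in overlying peripodial cells.
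4. Choose intensity and size cutoffs that leave uninduced discs nearly empty. Try 0.03 µm³ as the minimum volume.
5. Find each particle's shortest 3D distance to the marked source. Divide binned counts by each disc's total, then average. Compare per-disc medians, 90th percentiles and fractions within the roughly 8 µm high-Patched stripe. The block may lengthen the tail by a few micrometres while barely moving the median.
6. Score particles against cortical actin and Patched in orthogonal views. With a good block, nearly all should be surface-associated, and cytoplasmic Patched-positive ones should disappear.

If continuous basal outlines persist, look for leaky expression before the shift. The apical bias is qualitative and the supporting evidence is limited, so confirm it in your own side views. Remember also that you are using tagged, Gal4-driven protein and that fixation can destroy fine basal protrusions. These images cannot establish the transport route.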